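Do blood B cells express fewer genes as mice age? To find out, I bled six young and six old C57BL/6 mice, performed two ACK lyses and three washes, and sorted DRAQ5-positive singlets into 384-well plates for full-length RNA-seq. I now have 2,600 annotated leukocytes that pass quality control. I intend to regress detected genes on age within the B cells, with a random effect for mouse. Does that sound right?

Your regression also needs a globin term. Despite that cleanup, hitchhiking red cells may contribute RNA to around two-fifths of wells, occasionally taking enough reads to depress gene detection substantially. That proportion is tentative, so check yours.

Give each well its mean log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Cut between the histogram's peaks to form tiers, using the uncut score if there is only one peak. Instead of discarding positives, retain convincing B cells with good non-globin coverage and fit detected genes ~ age + tier + (1 | mouse).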